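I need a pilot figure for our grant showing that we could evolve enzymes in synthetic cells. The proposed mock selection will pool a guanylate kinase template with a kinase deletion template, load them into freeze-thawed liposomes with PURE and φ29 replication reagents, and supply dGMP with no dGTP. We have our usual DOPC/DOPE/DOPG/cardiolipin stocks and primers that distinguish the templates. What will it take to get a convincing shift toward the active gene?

My figure depends on the kinase helping its own DNA more than its rival's. My instinct is to dilute the pool, which will reduce double loading. But with our usual membrane, deletion templates replicate substantially even when producers occupy other liposomes, and that would shrink the shift I need.

Why would the benefit travel? Most likely a nucleotide leaks out, though I can't exclude fusion or temporary rupture. I don't have to settle that to choose the lipids, because cholesterol helps in this selection regardless.

I'll use DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol% and coat the beads just beforehand. Leaving them at −20 °C longer than two days could spoil the run. This membrane gives producers about twice the amplification advantage when separate batches are mixed half and half. It also favors the active template when the DNAs are pooled first, though I shouldn't promise the same factor for my format.

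The proposal will claim preferential amplification and allow for some copying of the deletion. I'll order cholesterol today and plot both templates' start-to-end fold amplification.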